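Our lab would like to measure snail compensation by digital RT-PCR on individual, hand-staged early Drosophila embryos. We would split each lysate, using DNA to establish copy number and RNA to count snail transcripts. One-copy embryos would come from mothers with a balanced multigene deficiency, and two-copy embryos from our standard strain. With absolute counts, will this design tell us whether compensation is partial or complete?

Embryos with one snail copy give a higher mRNA ratio when their multigene deficiency comes from the mother than when it comes from the father. The difference is near 0.25, on a scale where 0.5 means no compensation and 1 means complete compensation. It probably stems from the mother's genotype. Counting molecules more exactly will not remove a difference between the embryos themselves.

Keep your cross, and add standard-strain females mated to deficiency males. Collect the same stage from both crosses and from the standard strain, then extract and assay them side by side. Retain the two-copy siblings that your DNA test identifies, since they reveal changes in expression that occur with both copies present.

For each direction, divide the mean one-copy count by the standard-strain mean. Doubling that ratio and subtracting 1 gives the fraction recovered.

Matching ratios let you use either cross. With unequal ratios, the maternally matched paternal value may be the better guide. Report both, lead with that one, and test it against a snail-only deletion before declaring compensation partial or complete.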